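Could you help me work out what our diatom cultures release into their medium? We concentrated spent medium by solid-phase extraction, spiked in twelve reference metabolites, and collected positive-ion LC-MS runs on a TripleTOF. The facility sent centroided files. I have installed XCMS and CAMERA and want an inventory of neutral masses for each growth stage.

Electrospray often turns one compound into a strong protonated ion plus fainter adducts and fragments, which centroided TripleTOF files can record at very small intensities. CAMERA deduces masses from the spacing between these relatives. Because centWave normally demands three scans reaching 100, most faint relatives can vanish while the main peaks look fine.

Start with `prefilter = c(0, 0)`, use `groupFWHM`, and avoid strict `groupCorr` cutoffs. Judge every setting by whether your spikes keep the companions visible in their raw spectra. Support comes from other sample types, so try the default alongside.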